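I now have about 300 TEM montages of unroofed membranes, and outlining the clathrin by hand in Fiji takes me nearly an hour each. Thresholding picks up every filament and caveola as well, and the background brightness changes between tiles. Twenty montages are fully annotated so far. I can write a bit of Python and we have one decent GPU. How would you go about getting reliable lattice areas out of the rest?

I would train a small U-Net on your annotations. It can learn the honeycomb texture that thresholding ignores, and twenty montages should be enough.

1. Export your Fiji outlines as binary masks and bring all images to a common pixel size, around 1 to 2 nm, so the polygons stay resolved.
2. Even out the brightness by normalising each tile, then subtracting a Gaussian blur much wider than your largest lattice.
3. Hold back four montages for testing, ideally from separate preparations. Splitting patches from the same montage flatters the score.
4. Train on 512 pixel patches with Dice plus cross-entropy loss, Adam at 0.0001, and random rotations, flips and contrast changes. Include plenty of filaments, caveolae and seams as negatives. The segmentation_models_pytorch package provides pretrained encoders, while 2D nnU-Net chooses the settings for you.
5. Predict with overlapping windows and compare areas against your test outlines. Dice around 0.85 and total area within 10% are reasonable targets, provided errors are similar across conditions.
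6. Run the rest, inspect every overlay, correct the worst and retrain.

Outline each membrane sheet too, so you can report fractional coverage, and remember that projected area underestimates domes and spheres.

If the setup stalls, try ilastik with texture features. It takes an afternoon, though you will have more manual cleanup.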